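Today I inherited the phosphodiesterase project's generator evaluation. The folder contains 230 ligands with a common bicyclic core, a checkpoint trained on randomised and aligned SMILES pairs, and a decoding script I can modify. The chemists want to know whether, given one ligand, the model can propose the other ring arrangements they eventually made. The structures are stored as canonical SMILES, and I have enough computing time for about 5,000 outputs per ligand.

My first impulse is to submit the file unchanged, but I need to think about what the model will keep. Its training pairs often share their opening tokens, and it writes from left to right. It probably copies the start and makes changes later. Wherever a stored string opens in a peripheral ring, I would be encouraging it to save that ring and rebuild our bicycle.

Would starting from every atom in turn solve this? It sounds thorough, but many of those starts are peripheral too. I want the bicycle first every time. That could multiply recall a few times over compared with the stored strings, so it gets my attention before any decoder tuning.

I will define a substructure query and confirm that it matches every ligand. Then I will shuffle repeatedly with RenumberAtoms, write with canonical=False, and check each shuffled molecule's match against _smilesAtomOutputOrder. Merely setting the root would let the traversal escape early. I will keep strings that lead with the core, settling for the quickest completion when branches are unavoidable. One string per ligand will do, as the value of using several is untested.

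Since the chemists want this core unchanged, I can also preload its opening tokens into the decoder. I expect only a little extra from that. I must inspect the prefixes so that I neither lock in a substituent nor seal an attachment point.

I will begin with multinomial sampling at 1.2, dropping unfinished strings that can no longer be valid. I will use all 5,000 draws, because a few hundred would miss rarer scaffolds.

My score will be distinct known Bemis–Murcko scaffolds recovered divided by those known, with the input's own removed from both counts. I will average across ligands and list pooled recovery separately.

The support for all this is narrow, and the explanation is an inference. Before the full run, I will give a few ligands the full budget in canonical, randomly rooted, core-first and forced-prefix form, under both sampling and beam search. I will commit if core retention and recall rise together.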